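**Nicotinamide release and deacylation can disagree for Sirt4**

When measuring sirtuin activity with a coupled nicotinamide assay, it is natural to count one deacylated lysine per nicotinamide released. With purified Sirt4 and a CPS1-Lys527 peptide carrying a hydroxymethylglutaryl (HMG) group, nicotinamide release is instead two to three times the deacylation measured by mass spectrometry (MS). Typical conditions are 5 µM enzyme, 500 µM peptide and 2 mM NAD⁺ for 60 minutes at room temperature.

The gap depends on the HMG modification. With the acetyl version of the same peptide, the two readouts agree, so neither background NAD⁺ breakdown nor a general offset between assays explains it, and a no-peptide blank will not remove it. Yet the HMG peptide is the better substrate, with a roughly hundredfold advantage in apparent catalytic efficiency that comes from its lower KM. A good substrate does not guarantee matching readouts. At 500 µM peptide, HMG gives only about three times the nicotinamide signal of acetyl, so the gap can distort substrate rankings.

The likely explanation is that the HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while itself staying acylated. This isn't proven, and MS could instead undercount conversion if the HMG peptide and its product ionize differently.

**What to do**

For Sirt4 with HMG peptides, and as a starting point in similar systems:

1. Measure peptide conversion directly by LC-MS, in parallel with nicotinamide release under identical conditions. Quenching aliquots at 0 and 60 minutes with an equal volume of 0.5% trifluoroacetic acid works.
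2. Run the acetyl version of the peptide through both assays as a control, expecting the readouts to agree.
3. Check for detection bias, which the acetyl control cannot exclude for HMG. Quantify substrate and product against standards, and confirm that substrate loss matches product formation.

If you need the coupled assay for routine yields or kinetics, first check that your calibrated ratio, f = deacylated peptide / blank-corrected nicotinamide, is stable across your times and concentrations. If it is, the first correction to try is product = f × nicotinamide, using your own f.

**How far this reaches**

Nicotinamide release remains a valid measure of deacetylation for Sirt4 with acetyl-CPS1. Whether the gap extends to other HMG peptides, other acyl groups such as lipoyl, other sirtuins or cells isn't established, so assume neither a 1:1 ratio nor the same gap there. Sirt4 also deacylates HMG-modified cyclophilin A protein, but detecting product does not establish the ratio.

Before reporting nicotinamide release as Sirt4 deacylation of an HMG substrate, measure the deacylated product directly.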